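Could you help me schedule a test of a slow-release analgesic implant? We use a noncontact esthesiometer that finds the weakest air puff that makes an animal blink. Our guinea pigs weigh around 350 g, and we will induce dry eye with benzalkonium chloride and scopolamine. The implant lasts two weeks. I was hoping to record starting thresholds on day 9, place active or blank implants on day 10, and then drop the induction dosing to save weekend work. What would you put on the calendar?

Move the starting thresholds to day 21, and keep the weekend dosing. Your proposed dates fall when these corneas are swollen, sometimes ulcerated, and barely able to feel touch. Over the following days they become oversensitive, even though the exposure never lets up. That change happens in the eye, so using air will not avoid it. Your implant would spend most of its life competing with the reversal, and stopping induction would add recovery as another explanation for any result.

1. **Before induction,** obtain puff thresholds and set aside saline controls. Settle monitoring and humane endpoints with your veterinarian, because an individual ulcer can get worse.
2. **From day 1,** put 0.2% benzalkonium chloride into each eye three times a day, and inject 0.5 mg scopolamine hydrobromide under the skin four times a day.
3. **Near day 10,** expect weak responses. Examine the eyes, but do not allocate animals or abandon the model because of numbness.
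4. **On day 21,** count unprovoked blinks and measure lid opening, then take puff thresholds. Lower values mean greater sensitivity on your device. Cross-check with a Cochet-Bonnet filament, working down from 60 mm in 5 mm steps until two touches out of three trigger a blink. On that scale, longer means more sensitive.
5. **Randomize** animals that are more sensitive than controls, still have staining and reduced tears, and are largely free of edema and ulcers. Recheck the welfare of the others and try them later.
6. **On day 22,** place the implants, and carry on both inducing agents through day 35.
7. **At each follow-up,** test active and blank groups together. Blank animals should stay hypersensitive and may become more so. A puff threshold rising toward normal counts as relief only if the slit lamp shows no deterioration.

These dates come from one laboratory's filament work in male albinos, so confirm the course on your instrument. If you must withdraw induction, first pilot that design with serial eye examinations and thresholds for three weeks or more.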